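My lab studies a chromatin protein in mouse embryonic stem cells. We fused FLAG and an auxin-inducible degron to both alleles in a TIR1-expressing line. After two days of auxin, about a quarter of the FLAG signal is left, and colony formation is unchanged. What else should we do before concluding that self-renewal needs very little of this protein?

A figure like yours comes from two successive interventions: you edit the gene, and then you add auxin. The FLAG blot records only the second. The first can change RNA or protein stability, pushing abundance up or down, and your original cells have no FLAG with which to show it. A quarter of the edited level could therefore be far below normal or almost exactly normal.

Thaw the untagged TIR1 parent and culture it alongside independent edited clones, each with and without auxin. Collect at least three biological replicates for both colony assays and blots. Use an antibody whose epitope is intact in both forms of the protein, and normalise to total protein.

Report three ratios with confidence intervals: untreated edited over untreated parent, treated edited over untreated edited, and their product. The product is the fraction of normal protein left. Check also that auxin has no effect on the parent.

If the first ratio is about one, your quarter stands, although that remainder may still be essential. If it is about four, you have yet to test a shortage.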